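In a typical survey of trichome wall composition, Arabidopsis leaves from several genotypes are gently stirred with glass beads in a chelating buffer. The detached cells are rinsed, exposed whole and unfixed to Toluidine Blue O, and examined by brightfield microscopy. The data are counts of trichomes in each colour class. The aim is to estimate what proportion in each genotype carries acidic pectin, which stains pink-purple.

Colour requires both pectin and access to it. Write the pink-purple fraction at time t as S(t) = p × u(t), where p is the pectin-positive proportion and u(t) is the share of those cells that dye has visibly penetrated. A ratio between genotypes is then (p₁/p₂) × (u₁/u₂), so it reliably reflects pectin only when uptake is essentially complete in both.

Release method governs u. Vortexing brings it near one within 5 minutes, probably by injuring cells. After gentle stirring it is still small at that point, so a customary short stain can miss most positive trichomes. Discarding pale cells does not help, since it probably selects the damaged ones.

The remedy is to increase t. Release all samples identically, mix 20 µL of suspension with 20 µL of 0.02% aqueous dye, and incubate closed for 60 minutes in darkness at room temperature. Divide each colour count by all trichomes examined.

The hour rests on qualitative evidence. Check contrasting genotypes at 5, 30, 60 and 120 minutes, and adopt a common time at which S has stopped rising.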